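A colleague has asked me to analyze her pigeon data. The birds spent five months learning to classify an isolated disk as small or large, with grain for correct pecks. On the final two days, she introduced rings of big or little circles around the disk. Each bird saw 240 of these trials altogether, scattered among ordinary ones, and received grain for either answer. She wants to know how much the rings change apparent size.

My first question is whether the grain could have taught the birds to counteract the rings. That happens when animals meet a biasing context over thousands of trials and gain food by adjusting their criterion for it. Paying freely for only the ambiguous stimuli doesn't prevent it, because the others still favor compensation. For that design I'd want rewards tied to a running estimate of perceptual bias.

But the five months involved isolated disks. Rings appeared on just 240 trials, and no answer on any of them paid better than the other. The birds had no incentive to compensate, so the standard probe analysis will do.

I'll fit each bird's proportion of "large" responses against diameter with a cumulative normal, sharing a lapse rate across conditions. Then I'll subtract the isolated-disk midpoint, taken from those same two days, from each ring condition's midpoint. A positive difference means the disk was judged smaller. I'll bootstrap the intervals, which may be wide with so few probes, and send her the shifts for each bird.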